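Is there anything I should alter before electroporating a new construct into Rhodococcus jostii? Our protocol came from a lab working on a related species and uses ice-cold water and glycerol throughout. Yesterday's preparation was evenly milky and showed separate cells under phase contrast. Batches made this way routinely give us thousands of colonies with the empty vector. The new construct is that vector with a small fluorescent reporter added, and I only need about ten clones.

Keep your cold protocol. A borrowed recipe deserves a second look when an actinomycete clumps during chilled washes and then transforms poorly. In that case, washing at room temperature may help, probably by leaving more cells exposed to DNA. Your microscope shows separate cells after cold washing, though, and your yields are ample, so there is no such problem to correct. Prepare the cells as usual, pulse at your normal settings alongside empty-vector and no-DNA controls, and verify your ten clones by PCR.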